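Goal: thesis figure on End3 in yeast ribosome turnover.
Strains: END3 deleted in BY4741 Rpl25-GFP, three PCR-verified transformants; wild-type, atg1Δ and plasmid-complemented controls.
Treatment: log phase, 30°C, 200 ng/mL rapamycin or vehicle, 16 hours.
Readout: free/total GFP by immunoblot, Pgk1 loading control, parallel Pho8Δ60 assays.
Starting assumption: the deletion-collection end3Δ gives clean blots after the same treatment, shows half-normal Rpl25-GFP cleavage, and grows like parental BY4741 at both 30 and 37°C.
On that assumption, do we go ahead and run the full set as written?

The detail that stops me is normal growth at 37°C. End3 is needed for endocytosis and cortical actin organisation, and losing it characteristically makes yeast temperature sensitive. A supposed null that matches BY4741 at that temperature may be a misidentified or mixed stock, retain a copy of END3, or have acquired a suppressor during propagation. Your assay conditions could also have been too forgiving, but I wouldn't yet treat that strain and your fresh deletions as the same thing.

This matters because both the clean blots and the half-normal cleavage come from the collection strain. Your transformants could be considerably sicker, even at 30°C, and might tolerate 16 hours of rapamycin poorly. Dead or lysing cells could distort free/total GFP, and slower growth could alter the starting ribosome pool. Complementation would rescue general sickness along with any specific turnover defect, so it wouldn't separate the two.

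The rest of the design holds up. Three transformants guard against a quirk in one clone, atg1Δ establishes autophagy dependence, and Pho8Δ60 shows whether bulk autophagy falls too. The GFP ratio is largely insensitive to loading differences. None of these, however, establishes that a true null stays healthy through this treatment.

I would hold the full set for a few days and run one small pilot on the new strains. Spot the three transformants, wild type, the complemented strain and the collection strain at 30 and 37°C, and take the new deletions and wild type through the rapamycin treatment, scoring viability and running one blot.

If the new deletions are temperature sensitive, rescued by the plasmid, and viable with clean blots after treatment, run the full set, dropping the collection strain's half-normal figure as your expectation. If they die or give degraded samples, shorten the treatment to a point where viability matches wild type. If they also grow normally at 37°C, confirm that the END3 coding sequence is really absent, since junction PCR can miss a retained copy, then proceed if it is gone and remake them if it isn't.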